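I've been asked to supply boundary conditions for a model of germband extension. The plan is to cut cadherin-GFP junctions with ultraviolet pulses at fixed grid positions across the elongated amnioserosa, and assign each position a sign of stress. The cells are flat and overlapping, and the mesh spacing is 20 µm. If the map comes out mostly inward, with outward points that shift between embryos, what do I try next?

A grid chooses sites without regard to what lies under them. Any destructive measurement placed that way samples hidden anatomy along with the intended quantity, and smoothing just blends the two.

Here the hidden anatomy includes nuclei, which often stretch beneath junctions. Hitting one correlates with outward movement, though nobody knows why. I could be feeding the model false patches of tension, or too little compression if I average.

So I'll add histone-RFP and let the grid bend. Just before firing, I'll take a stack and move to the nearest junction that clears every nucleus by the damage radius from pilot cuts. I'll reimage, score hits with the movement hidden, and report them separately. An outward point goes into the model only if it recurs with nuclei spared.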